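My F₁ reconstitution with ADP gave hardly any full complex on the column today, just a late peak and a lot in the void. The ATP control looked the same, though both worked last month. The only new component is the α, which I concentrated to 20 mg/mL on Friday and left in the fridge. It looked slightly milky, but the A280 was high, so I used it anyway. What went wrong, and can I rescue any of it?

Your α almost certainly aggregated after concentration. Milkiness means particles, whose scattering inflates A280, so you added less soluble α than you thought. The void is probably aggregated α, and the late peak its unassembled partners. A gel of both will confirm that.

Some may be recoverable:

1. Spin the remaining α at 20,000 g for 20 minutes, or 100,000 g if available. Discard the pellet, which is rarely worth refolding.
2. Gel-filter the supernatant and keep the monomer peak. Remeasure it, checking that A340 is no more than a few percent of A280.
3. Try a small reconstitution that day, alongside last month's α if any remains.
4. Keep today's late peak. If it contains intact β and γε, concentrate it gently and add good α, topping up γε if it was lost to the void.

If little monomer remains, or it still won't assemble, make fresh α. I'd only suspect the other subunits if that fails too.

Next time, stop at about 2 to 5 mg/mL, mixing between short spins so that protein doesn't build up at the membrane. Adding 10% glycerol and 0.5 mM MgADP or MgATP often helps keep α soluble, but include the nucleotide in your A280 blank. Snap-freeze single-use aliquots the same day.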